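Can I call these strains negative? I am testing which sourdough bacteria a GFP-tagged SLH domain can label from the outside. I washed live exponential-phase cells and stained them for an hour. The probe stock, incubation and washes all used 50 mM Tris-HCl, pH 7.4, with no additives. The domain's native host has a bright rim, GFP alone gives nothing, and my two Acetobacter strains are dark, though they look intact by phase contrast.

Marking those two strains "unresolved" would be the hasty mistake, because it would throw away a sound result.

That label is deserved when cells have been examined only with EDTA. The chelator is often added to get proteins past the outer membrane, but it sheds lipopolysaccharide and disrupts S-layers, so it may remove what a probe would have bound. In that situation, even a species expected to be negative needs an untreated sample before anyone calls it.

Your cells met nothing but Tris from the first wash to the slide. They already are the untreated sample, and they answer your question about labeling from outside. The bright host shows that the probe works, the blank GFP control shows that the tag is not responsible, and phase contrast shows that you scored whole cells.

Go ahead and write "no detectable binding to intact cells" for both. Give the strain names, buffer and probe concentration, and show the host at the same exposure. Keep the claim to those strains, since other members of the genus may have different surfaces.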